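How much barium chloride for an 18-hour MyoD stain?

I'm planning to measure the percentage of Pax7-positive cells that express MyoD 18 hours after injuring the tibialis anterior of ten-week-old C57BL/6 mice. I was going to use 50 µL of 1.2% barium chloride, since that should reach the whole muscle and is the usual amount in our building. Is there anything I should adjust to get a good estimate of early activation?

Your percentage comes from a chain of events: the injection damages the muscle, some satellite cells remain detectable, and you score MyoD in those. The first step changes your denominator a great deal. At 18 hours, 10 µL roughly halves the satellite cell count, and 50 µL leaves far fewer than that. You would be scoring a small remnant of the starting population.

This is easy to overlook because proliferation is similar with both volumes by day four, so the protocol looks fine to anyone studying regeneration.

The missing cells are probably dead, although a living cell that lost Pax7 would also escape your stain. Whether the extra loss comes from more fluid or from five times as much barium is unresolved. A smaller injection lowers both and retains more cells.

Here is what I would do.

1. Inject 10 µL of 1.2% barium chloride in sterile demineralised water into each muscle. This is the change that matters most.
2. Collect uninjured control muscles and process them alongside the 18-hour samples, so you know the starting count.
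3. Cut sections at several levels. Stain for Pax7 and MyoD, with laminin to outline fibres, and use adjacent histological sections to map the damage.
4. Score damaged and spared regions separately. A small injection can miss patches, and cells there raise your count without necessarily being activated.
5. If too much muscle is spared, try better needle placement before adding volume.
6. For each mouse, report the absolute count and Pax7-positive cells per fibre next to the MyoD-positive percentage. Describe that percentage as activation among the remaining cells.

Don't count on a move to day two to solve this, as the loss cannot be assumed to have cleared by then. Save 50 µL for day-four cycling or one-month regeneration, and run this experiment with 10 µL.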